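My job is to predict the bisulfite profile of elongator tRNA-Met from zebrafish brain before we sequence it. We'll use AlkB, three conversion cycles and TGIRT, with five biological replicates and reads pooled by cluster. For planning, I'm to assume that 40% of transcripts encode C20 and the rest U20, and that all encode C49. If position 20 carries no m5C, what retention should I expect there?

It's tempting to write zero, but that treats two different starting materials as certain to give the same negative reading. An assay reports what its detector makes of a molecule. If one material in a pool is systematically mistaken for the target, there is a floor under the signal, and repetition just measures that floor more precisely.

Unmethylated C20 should convert and read as T. The U20 majority is the problem. It probably bears acp3U, which AlkB leaves in place and opposite which TGIRT often puts G, producing C in the read. I should therefore expect appreciable retention, consistent across all five replicates and easily mistaken for partial methylation.

With no m5C, retention should be about 0.6 times the U-to-C error rate. That rate depends on our enzyme and conditions, so I can't supply it in advance. Purely for illustration, 0.3 would give 18%, which a dilution correction would inflate to 45%.

My prediction will say that U20 members can generate apparent C retention on their own. To put a number on it, I'll request untreated and AlkB-only libraries, identify members by differences outside position 20, and take both the actual shares and the error rate from the AlkB-only reads. Unless retention clearly exceeds the resulting floor, or persists in independently identified C20 reads, I'll exclude the site and record it as likely misincorporation at a modified uridine.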